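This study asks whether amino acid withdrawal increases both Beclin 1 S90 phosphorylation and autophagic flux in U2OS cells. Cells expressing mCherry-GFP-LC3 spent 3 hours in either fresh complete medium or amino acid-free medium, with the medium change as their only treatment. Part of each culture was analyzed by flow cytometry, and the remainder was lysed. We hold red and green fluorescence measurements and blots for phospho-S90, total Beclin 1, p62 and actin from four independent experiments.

The conventional analysis compares normalized phospho-S90 in starved cells with that in fed cells, and we will use it here. That comparison becomes misleading when the lysates come from a bafilomycin A1 flux assay. A routine exposure of 100 nM for 3 hours can itself induce S90 phosphorylation in fed cells, probably through reactive oxygen species, and so make the starvation response look smaller. Our flux measurement comes from a fluorescent reporter, and the cells received only a change of medium. The fed samples are therefore a valid baseline, and no drug-effect estimate or antioxidant arm is needed.

The analysis will proceed as follows.

1. We will quantify background-subtracted bands from exposures within the linear range, comparing fed and starved samples on the same membrane.
2. For each sample, we will calculate P as phospho-S90 divided by total Beclin 1.
3. For each experiment, we will calculate P(starved)/P(fed). If the fed band cannot be distinguished from background, we will report the P values without a fold change, because the denominator would be unreliable.
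4. We will average the log ratios and report the geometric mean with its 95% confidence interval, showing all four individual values.
5. We will gate on single, reporter-positive cells and take the median red-to-green ratio for each culture. GFP is quenched in acidic lysosomes while mCherry persists, so a higher ratio indicates greater delivery of LC3 to lysosomes. Each starved culture will be compared with its fed partner.
6. We will check the reporter result against p62 normalized to actin, which should fall if degradation increases sufficiently.

Increases in both P and the reporter ratio will support the conclusion that amino acid withdrawal stimulates S90 phosphorylation and flux. They will not, by themselves, establish that the phosphorylation causes the flux.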